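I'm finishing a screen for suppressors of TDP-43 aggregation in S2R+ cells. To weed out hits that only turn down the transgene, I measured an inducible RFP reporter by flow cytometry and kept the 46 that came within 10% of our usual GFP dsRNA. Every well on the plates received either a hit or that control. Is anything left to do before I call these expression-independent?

Yes, you need to test the GFP dsRNA itself. A single off-target match might depress RFP, letting equally repressive hits look harmless. Evidence for this is scant, but your plates cannot exclude it. On several days, induce mock-treated cells alongside cells given GFP dsRNA or a second, unrelated control, and compare RFP intensities. If they agree well within 10%, keep your calls. If only GFP dsRNA falls short, multiply each hit's ratio by the GFP-to-mock ratio as a stopgap, then recheck the survivors for expression and aggregation using the clean control.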